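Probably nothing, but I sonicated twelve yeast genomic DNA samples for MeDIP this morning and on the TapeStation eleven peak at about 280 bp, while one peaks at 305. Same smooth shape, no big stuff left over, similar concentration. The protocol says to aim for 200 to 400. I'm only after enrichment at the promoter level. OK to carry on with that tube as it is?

Yes, carry on with it as it is. A peak at 305 bp is comfortably within range, and a 25 bp difference won't matter for promoter-level enrichment. I wouldn't sonicate it again, so just process it alongside the other eleven.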